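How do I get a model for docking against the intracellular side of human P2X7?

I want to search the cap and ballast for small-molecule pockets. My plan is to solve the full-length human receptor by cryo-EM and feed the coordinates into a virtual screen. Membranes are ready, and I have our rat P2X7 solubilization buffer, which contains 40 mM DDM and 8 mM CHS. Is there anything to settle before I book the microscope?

Raise the cholesteryl hemisuccinate (CHS) to about 17 mM during solubilization, and leave DDM at 40 mM. Each milliliter then contains 20.4 mg DDM and 10.3 mg CHS Tris salt. Rat P2X7 manages with 8 mM, but the human protein tends to lose cytoplasmic density at that level even though everything else reconstructs normally. You could end up with an attractive map and no cap or ballast to dock into. Nobody has established the best concentration, so check a pilot dataset by 3D classification for particles with those domains before committing to a long session.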